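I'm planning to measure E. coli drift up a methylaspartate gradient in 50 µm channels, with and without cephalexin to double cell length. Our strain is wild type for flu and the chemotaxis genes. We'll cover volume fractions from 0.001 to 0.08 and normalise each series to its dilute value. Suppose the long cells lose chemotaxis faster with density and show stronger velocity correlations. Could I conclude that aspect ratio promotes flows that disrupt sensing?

Consider what that normalisation can remove. It cancels differences that are already present in isolated cells. If a treatment has a side effect that depends on encounters, that effect grows with density, survives the division, and looks much like the collective phenomenon being sought.

Your treatment has such a side effect. Through a mechanism nobody has established, cephalexin elongation can make E. coli aggregate far more through Antigen 43, the product of flu. Clumps could plausibly both lower drift and raise correlations, though neither bias is established. Your supposed result would therefore fit stickiness as well as shape. It would also run against the little we know from nonaggregating cells, where the longer ones develop weaker flows and keep more chemotaxis at this channel height.

To make a claim about aspect ratio, you have to exclude adhesion, and normal dilute swimming won't do that. Look for clumps in both preparations at 0.08, after your longest time in the channel. If Antigen 43 is producing them, run both density series in Δflu. Show first that the deletion leaves chemotaxis and collective motion in untreated cells about the same, and that treated mutants swim normally and stay apart. Only then attribute a difference between the curves to length.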